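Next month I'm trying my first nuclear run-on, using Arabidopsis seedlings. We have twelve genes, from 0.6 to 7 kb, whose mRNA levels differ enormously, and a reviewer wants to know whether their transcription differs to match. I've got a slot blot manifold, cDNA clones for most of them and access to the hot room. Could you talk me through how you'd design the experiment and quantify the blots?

I'd hybridize labeled run-on RNA to excess, equal-length targets, so signal reflects polymerase density regardless of gene length.

1. Amplify about 500 bp of unique sequence per gene, similarly placed and away from the promoter where possible. Use genomic exons for missing clones. Single-stranded targets are better if you suspect antisense transcription.
2. Slot about 1 µg of each, denatured, in duplicate on charged nylon. Include ACT2, UBQ10, rDNA and empty vector.
3. Isolate nuclei cold from about 5 g of seedlings, with three biological replicates harvested at the same time of day. Save tissue for mRNA measurements.
4. Incubate a few million nuclei with 100 µCi of alpha-32P UTP and 0.5 mM each of the other NTPs for 15 to 30 minutes at 30 °C. Treat with DNase, extract RNA and remove free label.
5. Hybridize in minimal volume for 48 hours at 42 °C in 50% formamide buffer, wash stringently and phosphorimage without saturation.
6. Subtract vector background, divide by the number of U residues in each hybridizing segment and normalize to the reference genes. Plot against mRNA levels on log axes, reporting undetectable genes as upper limits.

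Pilot it first, including an alpha-amanitin control to confirm Pol II signal. If weak genes disappear, use longer targets or switch to BrUTP capture with RT-qPCR.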